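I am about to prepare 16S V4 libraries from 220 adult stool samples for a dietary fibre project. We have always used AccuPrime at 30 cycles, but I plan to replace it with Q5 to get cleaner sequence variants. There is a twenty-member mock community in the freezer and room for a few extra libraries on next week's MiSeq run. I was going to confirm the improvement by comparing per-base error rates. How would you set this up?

Count chimeras in the mock with each enzyme. Generate every two-parent combination of its references at every breakpoint, flag reads matching one at least three bases better than any single reference, and report 100 × flagged / total. Include lower cycle numbers and a few stool extracts.

Per-base errors alone could mislead you, because Q5 can be about twice as accurate yet produce severalfold more chimeras. Denoising largely closes the accuracy gap, while chimera callers leave many behind. The difference depends on your conditions, so keep AccuPrime unless Q5 matches it on chimeras, denoised errors and yield.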